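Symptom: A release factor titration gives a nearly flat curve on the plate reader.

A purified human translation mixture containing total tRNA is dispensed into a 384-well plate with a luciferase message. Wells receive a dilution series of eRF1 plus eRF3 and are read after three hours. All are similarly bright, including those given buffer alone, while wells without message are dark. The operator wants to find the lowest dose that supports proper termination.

Likely cause: Brightness may be insensitive to termination. During a long incubation, ribosomes lacking release factors apparently misread the stop as a sense codon and produce an extended enzyme that can remain active. Choose the dose by the length of the product.

Action:

1. Use a reporter tagged at its N terminus. Multiply the codon distances to the following in-frame stop and the message end by 0.11 kDa, and pick a gel that separates these additions.

2. Sample each well for both light output and immunoblotting. Include wells missing an elongation factor as the reference for no synthesis.

3. Display activity on a linear scale. To resolve a small gap, estimate scatter in a pilot and assemble about 16 × (standard deviation / gap)² independent reactions per dose. This gives 80% power at 5% significance. Rereading a well does not count.

4. Examine each lane from top to bottom for slower bands that grow as the dose falls. Several weak bands can conceal substantial synthesis. Pool wells if necessary, and deplete tagged elongation factor if it warps the gel.

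5. Add RNase A to a portion. Persistent shifts suggest extension, and lost shifts indicate peptidyl-tRNA. Detecting that species calls for a neutral-pH gel and a known stalling control. Select the lowest dose at which the shifted products reach their minimum.

6. Before discarding reagents as contaminated, probe the per-well amount of every cell-derived ingredient for eRF1 and eRF3. Run standards down to roughly one fiftieth of the usual dose.

7. Verify the shift with an unrelated protein. Label no event as factor-independent until a normal stop yields shifted products in the same mix.

Limits: This behavior is not seen consistently across laboratories, and which product carries the activity is unknown. Shorter runs, more accurate decoding, restricted tRNA pools or extension-sensitive reporters may give steeper curves. Check by blotting your zero and highest doses first.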